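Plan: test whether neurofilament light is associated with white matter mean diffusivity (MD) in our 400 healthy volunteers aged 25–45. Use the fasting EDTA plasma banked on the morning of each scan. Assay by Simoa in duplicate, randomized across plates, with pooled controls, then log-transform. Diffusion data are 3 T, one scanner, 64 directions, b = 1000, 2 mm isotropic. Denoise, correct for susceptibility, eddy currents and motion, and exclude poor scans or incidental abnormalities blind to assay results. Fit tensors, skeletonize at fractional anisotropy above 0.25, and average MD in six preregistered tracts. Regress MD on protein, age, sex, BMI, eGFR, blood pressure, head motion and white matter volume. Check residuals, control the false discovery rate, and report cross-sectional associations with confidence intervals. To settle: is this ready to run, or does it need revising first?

Both measurements are most familiar from aging and neurological disease, where the signals are large, so we should check that they still work in healthy younger adults.

For neurofilament light, the worry is an assay floor. We expect roughly 3 to 10 pg/mL in many of these volunteers, which would defeat a conventional ELISA but is normally within Simoa's quantifiable range. EDTA plasma is a suitable matrix, and the protein tolerates frozen storage well. Duplicates and pooled controls will show the precision achieved. Blood concentrations also depend on body size and renal clearance, but BMI and eGFR are already in the model.

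For diffusion, a single tensor assumes approximately Gaussian displacement, which is reasonable at b = 1000. Crossing fibers complicate anisotropy much more than they complicate mean diffusivity. Contamination by cerebrospinal fluid could inflate MD, but these volunteers should have little atrophy, and 2 mm voxels with a skeleton thresholded at 0.25 keep us mostly within tract cores. That threshold could exclude badly damaged tissue in patients, but there should be little such tissue here. Motion is corrected, screened and included as a covariate.

We might also worry that healthy people vary too little. With 400 participants, we have good power for partial correlations of roughly 0.15 to 0.2, allowing for six tests. A weaker relationship could be missed, but the confidence intervals will show what remains plausible. Plasma neurofilament partly comes from peripheral nerves and reflects recent release, whereas MD reflects longer-standing structure. Those differences could weaken the association, and they would matter if we claimed to measure axonal injury, but we are reporting only a cross-sectional relationship between measurements taken on the same day.

I am fairly confident that this is ready, and we should go ahead as planned. The main remaining risk is a small or null association, which would still be an informative answer for this population, and none of these concerns is strong enough to justify revising the design.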